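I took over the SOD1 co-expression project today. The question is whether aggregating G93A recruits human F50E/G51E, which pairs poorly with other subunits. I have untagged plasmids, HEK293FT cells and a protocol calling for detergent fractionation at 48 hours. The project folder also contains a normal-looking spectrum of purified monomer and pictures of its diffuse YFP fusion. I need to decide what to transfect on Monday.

My readout assumes that the monomer stays in the supernatant until G93A drags it down, and nothing in the folder tests that. The spectrum describes purified protein, while the pictures show only that a fusion makes no visible inclusions. In fact, I should expect untagged F50E/G51E to pellet about as much as A4V after 48 hours of overexpression in this line.

Monday's first plates will therefore carry monomer, wild type and A4V separately, at the planned expression level and with the planned extraction. I will divide each pellet band by its supernatant band. I can keep the simple readout only if the monomer lands near wild type.

More likely, I will need ratios with and without G93A at both 24 and 48 hours. I cannot subtract one background value, because each protein may alter the other's behavior. For association itself, I will look for fluorescent monomer remaining in inclusions after 30 minutes in 0.1% saponin before fixation. I will run single-fusion controls and trust only retention that survives exchanging the tags.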